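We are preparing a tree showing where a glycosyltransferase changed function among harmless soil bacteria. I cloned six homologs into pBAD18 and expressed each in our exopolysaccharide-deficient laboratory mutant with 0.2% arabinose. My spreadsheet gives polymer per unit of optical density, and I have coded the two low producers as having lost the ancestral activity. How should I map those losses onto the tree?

Each yield reflects both what an enzyme does and how much of it the cells make. A functional transferase, overproduced, can give mutant-level polymer, so verify those losses before mapping them.

Retest all six with and without arabinose in glucose-free medium, alongside empty vector, harvesting at matched growth phase. Code any homolog that reproducibly rescues through uninduced leakage as functional. Induce each construct in the wild type as well. If it depresses production or growth relative to empty vector, and never rescues the mutant, code it as unknown. Then reconstruct ancestral states from the revised table.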